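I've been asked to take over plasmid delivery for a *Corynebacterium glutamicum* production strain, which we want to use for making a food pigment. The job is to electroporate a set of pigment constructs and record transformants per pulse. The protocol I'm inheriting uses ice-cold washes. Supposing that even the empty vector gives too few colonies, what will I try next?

I'll compare room-temperature washes with the cold ones, using equal halves of a single culture. Simply being stricter about the ice would assume that cold helps. In fresh *Nocardia cholesterolicum* NRRL 5767, room-temperature preparations give many more transformants than ice-cold ones, though no paired test has singled out temperature. Whether my organism behaves similarly is something I have to find out.

Both halves will end up in the same volume, because any clumps would mislead me if I adjusted by OD. They will share the same final time on ice, DNA, pulse settings and recovery. Each gets a no-DNA control. I'll count colonies, confirm several from each by PCR and do it all again with independently grown cultures.

I mustn't favor the tube that resuspends more nicely. Even a clear win would tell me only that temperature matters, without telling me why. Two poor yields wouldn't exclude temperature, but would send me to the DNA, growth stage, pulse and selection. I'll rewrite the protocol only if room temperature keeps producing more confirmed transformants.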